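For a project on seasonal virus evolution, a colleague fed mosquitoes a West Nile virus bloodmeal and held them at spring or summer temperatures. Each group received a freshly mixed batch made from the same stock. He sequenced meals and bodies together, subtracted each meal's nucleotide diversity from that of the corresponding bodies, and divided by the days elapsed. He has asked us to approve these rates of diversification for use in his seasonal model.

Hold the rates until all twelve substitution types have been compared across both meals and the bodies. Calculate each X>Y rate as Y bases at consensus X sites over total depth there. One batch can carry excess rare G>U, possibly from oxidation in blood, and subtracting that inflated baseline would hide diversification and mimic a temperature effect. If one meal shows the excess, use the other for both groups. If both do and the bodies do not, sequence the stock. This artifact is thinly documented, so leave comparable spectra uncorrected.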